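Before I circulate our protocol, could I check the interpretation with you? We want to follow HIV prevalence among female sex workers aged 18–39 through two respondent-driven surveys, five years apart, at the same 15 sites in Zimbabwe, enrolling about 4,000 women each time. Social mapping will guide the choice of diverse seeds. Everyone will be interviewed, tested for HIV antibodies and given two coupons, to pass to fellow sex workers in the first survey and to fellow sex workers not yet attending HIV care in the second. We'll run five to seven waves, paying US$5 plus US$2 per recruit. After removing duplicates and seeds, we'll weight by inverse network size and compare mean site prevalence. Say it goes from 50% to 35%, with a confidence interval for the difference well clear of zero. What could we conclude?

I'll go through what each step does besides its intended job. The payments could attract poorer women or repeat participants, but they are the same in both rounds and duplicates are removed, so I doubt they would create a 15-point shift. Antibody testing stays positive on treatment in nearly everyone, so wider treatment shouldn't hide many infections.

Then I reach the coupons. Ordinary drift in who recruits whom could move the estimate somewhat, though diverse seeds and several waves limit that. Here, however, the instruction itself changes. Asking for women not yet attending HIV care selectively excludes HIV-positive women from the second survey, while leaving essentially all negative women eligible.

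Is that enough? Suppose true prevalence stays at 50%. Among 100 women, 50 are positive, and if 23 of those are in care and go unrecruited, I get 27 positives among 77 women, or 35%. So excluding just 46% of positive women produces the whole decline. Care coverage in Zimbabwe could well exceed that, so even imperfect compliance with the instruction could suffice. Inverse network weighting cannot restore excluded women, further waves repeat the selection, and the confidence interval doesn't account for it.

I couldn't conclude that prevalence among sex workers had fallen. The surveys sample different populations, and the likeliest explanation for much or all of the drop is the coupon instruction. Before circulating the protocol, I'd use identical, unrestricted recruitment wording in both rounds, record care attendance at interview, and run any outreach to women outside care separately.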